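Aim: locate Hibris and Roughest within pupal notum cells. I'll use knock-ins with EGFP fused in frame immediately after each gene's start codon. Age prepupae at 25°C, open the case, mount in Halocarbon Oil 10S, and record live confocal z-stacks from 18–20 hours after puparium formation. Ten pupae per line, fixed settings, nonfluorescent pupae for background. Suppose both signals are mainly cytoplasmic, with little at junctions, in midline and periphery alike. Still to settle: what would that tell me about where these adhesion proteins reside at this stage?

The microscope will show me where EGFP is, so I need to ask whether the fusion travels like the native protein. Hibris and Roughest are type I membrane proteins with cleavable N-terminal signal peptides. Inserting EGFP immediately after the start codon puts roughly 240 residues ahead of that signal.

A signal buried that far in is likely to target poorly, leaving the fusion in the cytosol or misinserted. Even if it works and is cleaved, EGFP is separated from the mature protein, which could reach junctions unlabelled. Either route gives intracellular fluorescence with little at junctions, for both genes and across the notum. That is exactly the supposed result, whatever the native distribution.

Autofluorescence is a smaller concern because the nonfluorescent pupae account for it, but they cannot reveal a misplaced tag. Healthy knock-in flies would not settle it either, since cleavage could release functional protein.

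I would conclude only that these cells express the genes, and I would still expect substantial native protein at junctions. To locate it, I would stain untagged nota at the same stage with antibodies and an E-cadherin marker, or move EGFP to just after the signal peptide cleavage site and verify function.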